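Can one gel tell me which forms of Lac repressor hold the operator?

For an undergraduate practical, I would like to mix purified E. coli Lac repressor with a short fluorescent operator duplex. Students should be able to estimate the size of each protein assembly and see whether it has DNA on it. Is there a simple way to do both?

Possibly. Lightly fixed human and mouse p53 retain short duplexes in cold SDS gels, where you might expect complete release, but your repressor needs its own test.

Fix with about 0.025% glutaraldehyde for 20 minutes at 25°C, alongside operator alone, repressor alone, and a non-binding protein plus operator. Run everything unheated by SDS-PAGE at 4°C, scan for DNA, then stain for protein sizes. Adjust fixation if oligomers are absent. If they show more dye than the controls, build the practical around this gel. If not, teach a native shift.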